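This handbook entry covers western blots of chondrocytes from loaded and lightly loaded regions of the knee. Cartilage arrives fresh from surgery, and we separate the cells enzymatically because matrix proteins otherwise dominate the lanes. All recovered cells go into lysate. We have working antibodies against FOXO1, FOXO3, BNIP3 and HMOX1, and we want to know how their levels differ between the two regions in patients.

Chondrocytes keep making and destroying proteins throughout isolation, whichever instrument measures them afterward. FOXO proteins fall while HMOX1 soars.

1. Place fresh fragments straight into 0.1% paraformaldehyde for 2 hours at 4°C, then wash with PBS. This step matters most, because even quick digests with translation blockers permit signaling and degradation. Stronger fixative may impair extraction.
2. Incubate at 37°C in 0.1% pronase for 1 hour, then overnight in 0.1% type I collagenase with agitation. Lightly fixed matrix remains digestible.
3. Strain, pellet and wash thoroughly, so residual enzymes and serum do not distort loading.
4. Lyse in 5% SDS with protease inhibitors to solubilize and protect the proteins. Save some, since such lysate also supports LC-MS/MS of about 7,000 proteins.
5. Check each antibody on fixed material, because the evidence for this preparation comes from mass spectrometry and crosslinks can mask epitopes.
6. Initially, include matched tissue fixed after digestion as a control. It should show much more HMOX1 and less BNIP3. Otherwise, fix sooner and cut smaller pieces.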